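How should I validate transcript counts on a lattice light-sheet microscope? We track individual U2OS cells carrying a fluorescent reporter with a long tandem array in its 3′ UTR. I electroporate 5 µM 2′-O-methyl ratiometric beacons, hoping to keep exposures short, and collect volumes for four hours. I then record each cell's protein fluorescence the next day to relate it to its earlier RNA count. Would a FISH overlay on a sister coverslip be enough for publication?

Beacons of this chemistry can drive up the abundance of the transcript they bind, along with its protein, at doses beyond those needed to see it. That happens inside the cell, whichever microscope you use. An overlay tests detection only, since both labels would faithfully mark any surplus RNA.

Add an expression control by electroporating sister cells with no beacon. Compare them with loaded cells by quantitative RT-PCR and flow cytometry, at four hours and again at 24.

Do this across roughly 0.05-5 µM. For each dose, also fix a coverslip at five hours, stain the coding region by single-molecule FISH, and calculate matched spots over all FISH spots. Once that fraction flattens, more probe finds no greater share of the transcripts. Image at the first dose on that plateau, provided RNA and protein remain at control levels.

A sensible first guess is 0.4-0.8 µM. Few lines have been characterized, and early effects are uncertain, so yours may tolerate more. Until you know, consider the 5 µM data potentially inflated, especially the next-day protein.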